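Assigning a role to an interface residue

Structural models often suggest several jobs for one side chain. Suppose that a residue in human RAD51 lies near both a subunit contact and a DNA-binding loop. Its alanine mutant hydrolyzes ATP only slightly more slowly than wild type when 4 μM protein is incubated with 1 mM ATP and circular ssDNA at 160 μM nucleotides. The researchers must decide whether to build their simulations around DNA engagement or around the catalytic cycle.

That choice requires a DNA response curve for each protein. A single point cannot separate the explanations, and this one, at 40 nucleotides per protomer, may also understate the defect. Wild-type turnover climbs to a crest and then descends as DNA is added, so a gap approaching twofold can shrink to almost nothing.

Center the experiment on 12 μM nucleotides, the threefold ratio. Leave protein and ATP constant while supplying 0, 4, 8, 12, 16, 24, 40 and 120 μM nucleotides.

The position of the mutant's crest is the main evidence. Displacement toward more DNA favors impaired engagement or filament assembly, subject to accurate protein concentrations and a separate binding test. A reduced crest at the wild-type position, with no recovery at higher DNA, argues against weak binding. In that event, stay at that ratio and determine kcat and Km in triplicate over 5 μM to 1 mM ATP.

Avoid building an explanation for the descent into the model. Shorter filaments are one possibility, but the cause remains unknown.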